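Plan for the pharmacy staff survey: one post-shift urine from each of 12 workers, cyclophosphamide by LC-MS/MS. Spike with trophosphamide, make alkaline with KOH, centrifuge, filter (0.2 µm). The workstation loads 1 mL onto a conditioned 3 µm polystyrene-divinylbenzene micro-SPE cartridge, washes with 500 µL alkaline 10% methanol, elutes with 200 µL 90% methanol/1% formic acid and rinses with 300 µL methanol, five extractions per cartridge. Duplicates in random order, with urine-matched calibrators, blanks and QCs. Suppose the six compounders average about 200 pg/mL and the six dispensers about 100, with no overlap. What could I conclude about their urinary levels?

Reusing the cartridges is the first point to examine, since urine residues could foul the sorbent and change recovery between the first and fifth extraction. To create this result, fouling would have to shift the ratio of cyclophosphamide to trophosphamide about twofold, in step with job category. Each cartridge sees only 5 mL of centrifuged, filtered sample and is rinsed with methanol between loads, and polystyrene-divinylbenzene tolerates both the alkali and the acid. The internal standard, although more hydrophobic than the analyte, should compensate for much of any modest loss. Random order would turn the remainder into scatter, visible in the duplicates and QCs. Carryover is similarly unconvincing: even a few percent from a 200 pg/mL sample adds only several pg/mL, and the blanks would reveal anything larger from a high calibrator.

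Alkaline degradation is also possible, as cyclophosphamide does not survive strong base indefinitely. However, the urine-matched calibrators receive the same treatment, and any loss while queuing would appear as QC drift. It has no reason to affect dispensers selectively.

Urine dilution matters more to the interpretation, because spot samples can vary severalfold with fluid intake. Random variation would tend to blur the groups, and complete separation of six from six has a two-sided chance probability of about 0.002. Compounders might systematically drink less while gowned, which creatinine or specific gravity would help assess. That would affect an inference about uptake, but the measured concentrations would remain valid.

With acceptable blanks and QCs, and both levels within the validated range, the result can be taken as it stands. Both groups had measurable urinary cyclophosphamide, and these compounders had about twice the post-shift concentration of these dispensers, a difference of roughly 100 pg/mL. This supports exposure in both groups, although single spot samples do not establish a twofold difference in absorbed dose or long-term exposure.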